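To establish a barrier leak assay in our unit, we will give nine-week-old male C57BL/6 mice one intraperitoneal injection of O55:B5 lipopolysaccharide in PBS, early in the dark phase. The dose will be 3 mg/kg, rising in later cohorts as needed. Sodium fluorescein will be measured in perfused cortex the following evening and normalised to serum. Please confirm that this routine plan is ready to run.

The only adjustment this plan allows is more of the same injection. Escalation works when an effect appears comfortably before serious toxicity. If the two begin together, successive cohorts pass straight from uninformative to unsafe.

That is a real possibility here. Your starting dose may hardly raise fluorescein entry, and by 5 mg/kg you may have deaths along with some leak. You could spend several cohorts and wrongly decide that the model is unworkable.

Please revise the dosing before you start. Prepare the lipopolysaccharide at 0.5 mg/mL and give 2 mg/kg one hour after lights-off, under red light. Give the same amount the next evening, and inject fluorescein 24 hours later. Repeating the lower dose can deliver consistent leak with negligible losses, though we don't know why. As it may not transfer to every unit, and outside results are mixed, make the first cohort a small check of survival and uptake against time-matched vehicle controls. Should leak be weak, review lighting, timing and aliquot handling before increasing either dose.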